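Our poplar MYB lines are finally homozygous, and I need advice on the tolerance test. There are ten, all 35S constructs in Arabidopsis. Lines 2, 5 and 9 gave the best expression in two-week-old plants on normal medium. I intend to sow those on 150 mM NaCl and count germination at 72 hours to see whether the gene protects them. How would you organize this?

Keep all ten until you know which express the gene while germinating on salt. Strong 35S expression on normal medium can shrink during stress, making a useful gene look ineffective.

Sow every line and wild type on 0 and 150 mM NaCl, with at least three independent pools each, and extract RNA at 48–72 hours. Since salt slows development, consider also sampling stage-matched seedlings after 24 hours of salt or mock treatment.

Using references unaffected by salt, compute ΔCt = Ct(transgene) − mean Ct(references). **Pick the lines with the smallest ΔCt on salt.** Beside each germination score, give the fraction of expression retained, 2^−(ΔCt salt − ΔCt control).

If only one line falls by more than replicate scatter, suspect its insertion site and use another. If independent lines fall together, a lack of tolerance settles nothing. Test an unrelated reporter with your promoter and terminator. Should that hold steady, look for sites complementary to stress-induced Arabidopsis microRNAs and disrupt them synonymously in new lines. The microRNA explanation is unproven, so verify that the recoded transcript persists on salt.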